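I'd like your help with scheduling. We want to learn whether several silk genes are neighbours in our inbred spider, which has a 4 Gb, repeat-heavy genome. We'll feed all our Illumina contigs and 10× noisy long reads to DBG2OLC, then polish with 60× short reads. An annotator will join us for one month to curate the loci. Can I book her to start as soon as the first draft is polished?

Long-read errors in the gene models are the obvious worry, but your deep short-read polishing should deal with most of those outside the silk genes' repetitive cores, which is enough to identify the genes by their terminal domains.

What affects your calendar is that the joins rest on unscreened points of comparison. If such a point occurs at many sites, it makes distant pieces look adjacent, and the conflicts can break up a reconstruction. For DBG2OLC those points are your contigs, and collapsed repeats among them probably cause such conflicts. Your annotator could spend her month on a draft that leaves true neighbours on separate fragments.

Book her after a comparison of two assemblies. First plot each contig's depth against its length to find the single-copy band. Exclude contigs below about 300 bp, or beyond roughly half to 1.5 times the band's centre. That can take away most contigs and some 40% of their sequence, yet lengthen the assembly and raise its N50. Excluded silk repeats can still enter through long reads, though they may stay incomplete. Assemble filtered and full sets with identical settings, check BUSCO and read mapping, and polish the better draft before she starts.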